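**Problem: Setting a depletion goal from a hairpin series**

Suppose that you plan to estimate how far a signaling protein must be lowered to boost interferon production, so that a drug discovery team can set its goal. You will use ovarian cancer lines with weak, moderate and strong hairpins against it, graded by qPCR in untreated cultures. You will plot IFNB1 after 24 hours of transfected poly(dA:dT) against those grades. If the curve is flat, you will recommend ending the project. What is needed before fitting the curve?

**Where the analysis can fail.** The horizontal axis describes untreated cells, while the vertical axis describes cells a day into stimulation. If silencing weakens in between, the lines may span much less depletion than the plot claims. That could distort the goal or end the project on an uninformative curve.

Such a loss occurs with an FGFR1 hairpin in tamoxifen-resistant breast cancer cells. After 24 hours of poly(dA:dT)/LyoVec, the mRNA is partly restored in T47D and fully restored in MCF7, although it is unchanged in control-shRNA cells. Its extension to other targets and to ovarian cells is unproven, so begin by checking each hairpin.

**What to do.**

1. Include mock-treated and stimulated wells for every hairpin and for the nontargeting control. The control alone cannot reveal the problem.
2. Quantify the target by RT-qPCR in the same extracts that supply the IFNB1 values. This is the essential measurement.
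3. Divide each line's reference-normalized target level by that of the control given the same treatment. You now have a resting and a stimulated fraction remaining for each hairpin.
4. Where the two fractions agree, keep the hairpin and use the stimulated value in the plot.
5. Where the stimulated fraction is higher, blot for the protein from the start of treatment to harvest, and add a group exposed only to delivery reagent. Do not simply move that point to its harvest mRNA value, because the protein may have stayed low for much of the response.
6. If the protein rises again, first try a perturbation outside RNA interference. A knockout can test complete loss, and an acute inhibitor, if available, can test loss of activity.

**Decision.** Fit the curve with lines whose depletion persists through stimulation, and apply it only to the range they cover. If the response is flat and the strong hairpin's target has recovered, tell the team that the test is inconclusive and keep the project open.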